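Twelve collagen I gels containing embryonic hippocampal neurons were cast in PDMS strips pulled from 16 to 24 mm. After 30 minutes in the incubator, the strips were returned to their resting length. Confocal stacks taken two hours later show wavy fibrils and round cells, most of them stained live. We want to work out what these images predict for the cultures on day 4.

The strips recoiled after the collagen had set. Releasing a pre-stretch e shortens the gel by e/(1 + e), here 0.5/1.5, or one third. A connected network buckles under this shortening and probably stresses its cells. Death is delayed, so expect few survivors despite today's stain. In partly liquid collagen, identical shortening apparently just rotates short fibrils, and neurons survive. Timing therefore outweighs strain size. Recast, release after about five minutes at room temperature, then set at 37 °C. The mechanism is unproven, so verify day 3 survival against unstretched gels.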